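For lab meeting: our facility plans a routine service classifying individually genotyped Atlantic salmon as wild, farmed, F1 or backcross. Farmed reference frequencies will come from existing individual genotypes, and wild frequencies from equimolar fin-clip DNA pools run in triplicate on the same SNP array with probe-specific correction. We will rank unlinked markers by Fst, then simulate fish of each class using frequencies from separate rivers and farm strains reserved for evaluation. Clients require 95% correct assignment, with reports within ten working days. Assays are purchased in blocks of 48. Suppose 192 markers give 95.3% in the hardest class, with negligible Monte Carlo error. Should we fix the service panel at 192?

We have a margin of 0.3 percentage points, and negligible Monte Carlo error tells us only that the simulation is precise for the frequencies we fed it. Ranking by Fst favors markers whose differences were overestimated by chance, but evaluating on separate rivers and strains deals with that. Using unlinked markers also makes independent inheritance a reasonable approximation for simulated backcrosses.

Our wild and farmed frequencies, though, differ in how they were measured as well as in ancestry. Every wild value comes from pooled signal intensity, and every farmed value from counted genotypes. Triplicates average out array noise, and probe-specific correction reduces unequal allele response, but it need not remove nonlinearity or background, particularly near the extreme frequencies that make markers attractive. Wherever the residual error widens the wild–farmed gap, our ranking favors that marker. The reserved rivers are measured with the same probes, so they inherit the same error and appear to confirm it.

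We then simulate fish from those distorted frequencies, whereas clients' fish will be genotyped individually and carry no pooling artifact. Real separation is therefore likely to be somewhat smaller, and real wild fish may look slightly more like backcrosses, already a difficult distinction. We cannot size the bias from these figures, but the error rate need only rise from 4.7% to just over 5% for us to miss the requirement. Buying 240 markers might cover it, yet we would be judging that panel with the same biased simulation. The ten-day deadline governs reporting and does not prevent a one-time check beforehand.

The risk that 192 markers fall short on real fish is too substantial to fix the panel now. We should individually genotype wild fish from the reserved rivers on the array, using the pooled fish's DNA if it remains, and rerun the evaluation with those counted frequencies generating the test fish and the service classifier unchanged. We then buy the smallest multiple of 48 that clears 95% after allowing for sampling uncertainty.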